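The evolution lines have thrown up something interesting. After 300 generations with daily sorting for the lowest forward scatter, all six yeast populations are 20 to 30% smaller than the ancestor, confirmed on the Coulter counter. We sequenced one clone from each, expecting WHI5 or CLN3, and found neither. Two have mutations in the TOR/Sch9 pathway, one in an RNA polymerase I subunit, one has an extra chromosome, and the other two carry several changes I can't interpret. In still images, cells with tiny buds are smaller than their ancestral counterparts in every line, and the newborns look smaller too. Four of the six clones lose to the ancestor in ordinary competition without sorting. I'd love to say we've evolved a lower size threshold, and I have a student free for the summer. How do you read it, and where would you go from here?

You've evolved smaller cells, but a lower threshold isn't established. Daughters born the same size spend about equally long in G1 despite moderately slower growth, so slow growers bud smaller with Start timing unchanged. Your TOR/Sch9 and Pol I mutations and fitness losses make that my first suspect.

I'd have the student film at least 100 daughters per clone, ideally with tagged Whi5, measuring birth volume, growth rate, G1 duration and volume at Start. Compare G1 minutes with the ancestor at matched birth size, since small newborns normally wait longer. Shorter G1 with less volume gain supports altered size control, while normal G1 with less gain indicates slow growth. Include ancestor slowed by poorer carbon sources to check that timing holds at your clones' growth rates, especially beyond two-hour doublings.

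Meanwhile, reconstruct the three pathway mutations in the ancestor. Backcross the two puzzling clones if time allows, and prioritise whichever clones kept their fitness, since they're your best candidates for a specific change in size control.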